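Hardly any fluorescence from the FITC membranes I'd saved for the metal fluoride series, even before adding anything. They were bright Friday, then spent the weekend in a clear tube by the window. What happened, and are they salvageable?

The fluorescein has almost certainly photobleached in the daylight, which is irreversible. I'd label fresh membranes, since a warm, illuminated weekend may also have damaged the pump, and bleached dye still occupies the labeling site.

Before discarding them, resuspend thoroughly and read an aliquot in fresh pH 7.5 buffer at 495 nm excitation and 520 nm emission, alongside a little fresh dye. That checks for settling, acidification and wrong instrument settings. If the signal returns, confirm that it pellets with the membranes and still responds to a familiar ligand before using them.

Keep the next batch in foil on ice while working, and snap-freeze single-use aliquots in buffer with 0.25 M sucrose for storage at −80 °C.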